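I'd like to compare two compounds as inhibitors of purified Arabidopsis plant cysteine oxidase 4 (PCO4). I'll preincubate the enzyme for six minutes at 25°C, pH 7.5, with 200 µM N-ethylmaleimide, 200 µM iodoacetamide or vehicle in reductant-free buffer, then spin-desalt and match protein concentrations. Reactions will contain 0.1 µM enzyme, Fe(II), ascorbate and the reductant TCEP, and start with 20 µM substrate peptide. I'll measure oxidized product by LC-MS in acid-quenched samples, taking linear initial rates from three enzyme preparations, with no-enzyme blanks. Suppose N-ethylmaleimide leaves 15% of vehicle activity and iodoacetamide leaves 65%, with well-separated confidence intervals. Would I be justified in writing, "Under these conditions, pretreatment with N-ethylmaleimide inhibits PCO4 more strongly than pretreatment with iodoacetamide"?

The proposed sentence requires that the two pretreatments be comparable, that the difference arise from their action on the enzyme, and that the measured rates reflect its remaining activity.

Concentration, time, temperature and pH are matched, and the reductant-free buffer prevents TCEP from consuming either compound during pretreatment. N-ethylmaleimide does hydrolyse, but at pH 7.5 this takes hours, so little should be lost in six minutes.

Carryover deserves attention because the substrate's N-terminal cysteine could itself be alkylated, mimicking enzyme inhibition. However, even if desalting left 5% of the compound, that would be 10 µM before dilution into the assay, where TCEP would also scavenge N-ethylmaleimide. Even undiluted and unscavenged, that amount could remove only half of the 20 µM peptide, too little to explain an 85% fall in rate. Nor should the assay undo the treatment, since TCEP does not cleave the thioether adducts as it would disulfides. Protein matching accounts for unequal column recovery, while direct product measurement, blanks and linear initial rates from three preparations support the activity comparison.

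The remaining question is what "more strongly" conveys. N-ethylmaleimide generally reacts with thiols much faster than iodoacetamide at this pH, so the gap might narrow with longer exposure, and the compounds might modify different cysteines. Those possibilities would matter for a claim about binding affinity, selectivity or a particular residue. Here they would only explain the observed difference, because the sentence is confined to pretreatment under the stated conditions. The same holds if modification weakens substrate binding instead of slowing turnover.

With 85% versus 35% inhibition and well-separated confidence intervals, the sentence would be justified as written, and the experiment should proceed as planned.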